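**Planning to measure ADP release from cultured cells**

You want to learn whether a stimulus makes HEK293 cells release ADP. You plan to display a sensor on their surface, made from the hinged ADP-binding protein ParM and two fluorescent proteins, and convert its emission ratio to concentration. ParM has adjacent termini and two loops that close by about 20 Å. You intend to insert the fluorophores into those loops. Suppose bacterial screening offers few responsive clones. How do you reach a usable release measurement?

**Remedy.** Add constructs with the fluorophores fused to the termini. In ParM, this gives a working sensor and more screening candidates than the loop insertions. Energy transfer (FRET) depends on orientation as well as separation, so choosing sites by movement alone misses this design.

1. Cross native mTFP1 and four circular permutants, which have relocated chain ends, with the corresponding five forms of mVenus. Use these 25 pairs in both designs.
2. Screen equal numbers as desalted lysates, with and without ADP, at fixed pH. Cellular ADP can otherwise saturate the sensor.
3. Keep clones whose donor and acceptor peaks reproducibly shift in opposite directions.
4. Retest purified hits beside a nonbinding mutant. Fix the assay if it responds. If neither library responds, check binding and change sites.
5. Take the better design, keeping terminal fusions in a tie, and try three, five and seven residues in each linker.
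6. Confirm reversible FRET changes by donor lifetime.
7. Titrate with ADP, ATP and mixtures, then recalibrate on the cells.

**Before reporting release.** ADP raises the ParM terminal sensor's donor-to-acceptor ratio by up to about 10% in solution. On HEK293 surfaces, the response is about half that and needs more ADP, so a solution calibration will underestimate concentration. ATP also triggers the purified sensor and, at about 50 μM, abolishes its ADP response. Acidity raises the ratio without ADP. Hold pH steady and measure ATP separately before assigning a change to ADP.

**Does anybody actually know why the ends do better?**

The reason the loops yield fewer candidates is unsettled. The terminal sensor may respond because binding rotates its fluorophores, although a small distance change could also explain it. Neither explanation changes the procedure, so screen both designs and put the better confirmed sensor on your cells.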